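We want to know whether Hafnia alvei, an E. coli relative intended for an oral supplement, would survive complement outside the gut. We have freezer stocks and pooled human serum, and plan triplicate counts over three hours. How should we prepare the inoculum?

You are choosing the life that cells lead before a test, and its effects can persist after the medium is gone. Human stem cells given an identical treatment to make vessel progenitors can convert less completely after maintenance in mTeSR1 than in E8, and nobody knows why.

Your inoculum culture is that maintenance period, and rich broth alone might give false reassurance. In E. coli, a strain killed after LB can multiply in serum after glucose minimal medium, which seems to match cells from mouse feces better. The mechanism is unknown, and for Hafnia this is only a suspicion.

To settle it, split a washed starter 1:100 between LB and M9 with 0.4% glucose, adding only required supplements. Match growth phase, wash, and test both promptly in 90% serum. Judge on the higher survival, and where possible confirm with uncultured fecal cells from singly colonized mice.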